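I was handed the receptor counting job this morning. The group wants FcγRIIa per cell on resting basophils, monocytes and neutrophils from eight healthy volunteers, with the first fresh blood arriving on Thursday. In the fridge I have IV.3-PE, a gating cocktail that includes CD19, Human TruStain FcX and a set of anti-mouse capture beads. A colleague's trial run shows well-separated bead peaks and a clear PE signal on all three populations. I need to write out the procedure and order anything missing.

The basophils are what catch my eye. As a rough guide, based on limited data, they carry around 100,000 FcγRIIb sites and fewer than 10,000 FcγRIIa sites. IV.3 favors IIa, but at saturation it picks up IIb too. If it bound just a tenth of that IIb, my answer would about double. Monocytes and neutrophils have mostly IIa, so their numbers could look fine all the while.

I can't dilute my way out without undercounting IIa. FcX won't stop this kind of binding, and a tube without IV.3 can't reveal it. So I need to order unlabeled anti-FcγRIIb 2B6, in the aglycosylated N297Q version whose Fc barely engages Fcγ receptors. It goes into every counting tube for all eight volunteers, because a single pilot check would leave the error in the real samples.

Before Thursday I'll titrate IV.3 to a plateau on both cells and beads. I'll also stain with and without FcX, though I expect it to leave detection intact.

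On the day, I'll put the washed cells on ice in azide buffer to hold receptor numbers steady. FcX goes in first, then 2B6 at 10 µg/mL for roughly 15 minutes. With no wash between, I'll add IV.3 and the cocktail, wait roughly 20 minutes, and wash cold. Each run gets its own beads at the same IV.3 concentration. I'll fit log capacity to log fluorescence, convert my stained and fluorescence-minus-one readings, and take the difference.

Other labs have had mixed results here, so I want to see the effect myself in a parallel tube lacking 2B6. The block should pull CD19-positive cells down to about background and hardly move the monocytes. If B cells still stain, I'll use more 2B6. The gap between the two basophil readings will tell me the actual inflation.

I'll label the results as antibody-binding sites per cell, since one IV.3 molecule can occupy two receptors.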